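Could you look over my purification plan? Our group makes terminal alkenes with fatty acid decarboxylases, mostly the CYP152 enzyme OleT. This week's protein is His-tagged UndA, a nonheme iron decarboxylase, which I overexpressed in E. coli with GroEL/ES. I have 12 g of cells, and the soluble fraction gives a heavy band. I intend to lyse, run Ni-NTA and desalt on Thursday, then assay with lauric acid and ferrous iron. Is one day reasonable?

Yes, keep Thursday as planned. An extra day pays off with enzymes like your OleT, where heavy expression can leave much of the soluble protein without heme. Holding that lysate overnight with hemin fills many of the empty pockets. UndA uses nonheme iron, so it has no heme pocket to fill, and hemin would just be another thing to remove.

Start by breaking the cells in cold, buffered saline containing a little imidazole, and spin out the debris. Apply the supernatant to Ni-NTA promptly, wash until the absorbance at 280 nm settles, and elute with high imidazole. Check the fractions on a gel, looking for any GroEL carried along near 60 kDa, and pool the cleanest.

Next, desalt into your assay buffer and determine the protein concentration. Prepare the ferrous iron solution fresh, since it oxidizes in air. Run the lauric acid reactions in sealed vials with air in the headspace, because the enzyme needs oxygen and the alkene is volatile. Include a control without enzyme.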